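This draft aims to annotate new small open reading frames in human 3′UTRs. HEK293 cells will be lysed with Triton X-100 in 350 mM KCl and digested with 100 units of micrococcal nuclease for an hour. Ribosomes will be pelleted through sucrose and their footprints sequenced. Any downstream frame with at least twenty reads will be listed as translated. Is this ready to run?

Comments: The enzyme works amid a single, untested concentration of a very abundant additive. At such excess, slight interactions can govern the outcome. In one fluorescence assay, the solvent DMSO binds a dye's host molecule only weakly, yet displaces the dye by sheer numbers and wipes out most of the response.

The additive here is KCl, and what it probably disturbs is cutting by the nuclease. Surviving fragments could pass your threshold without being translated, filling the list with false entries.

Do not count on the salt to have cleaned them away. Footprints in 3′UTRs tolerate it but are unusually sensitive to digestion, so their share can be higher at 350 mM than at 100 mM. This has not held in every laboratory and needs confirming in yours.

1. Divide a pilot lysate between 100 and 350 mM KCl.
2. Digest each as drafted, and also with 600 units for 2.5 hours.
3. Compare 3′UTR shares, and distrust candidates that fade relative to known coding regions as digestion increases.
4. For annotation, move to low salt, consider RNase I, and require three-nucleotide periodicity as well as read counts.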